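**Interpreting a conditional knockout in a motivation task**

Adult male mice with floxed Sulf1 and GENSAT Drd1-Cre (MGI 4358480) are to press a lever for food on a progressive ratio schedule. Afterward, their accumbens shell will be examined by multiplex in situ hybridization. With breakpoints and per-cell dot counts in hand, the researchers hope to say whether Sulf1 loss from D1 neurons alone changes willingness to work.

The conclusion depends chiefly on the D2 neurons. With this allele and driver, most of them fall below the Sulf1 scoring threshold, as do most D1 neurons. Treating them as untouched overstates the remaining expression and risks blaming the wrong cells.

Hybridize probes for the deleted exons, Drd1 and Drd2 to conditional, Cre-negative and germline-null sections in one run, using three mice per group. Set thresholds from the controls and nulls, improving the assay if they overlap. Score each population blind, recording dots per cell as well as positive fractions. A selective knockout has D1 values at the null level and D2 values at the control level.

Cre may act in future D2 neurons during development, or those neurons may turn down an intact gene, but neither account is established. The effect is known from one weak mRNA probe, and its extension to protein is uncertain. Nor are these animals equivalent to double knockouts, since they keep the inhibitory avoidance learning that Drd2-Cre deletion impairs. If both populations lose signal, report any breakpoint change without a D1-only claim.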